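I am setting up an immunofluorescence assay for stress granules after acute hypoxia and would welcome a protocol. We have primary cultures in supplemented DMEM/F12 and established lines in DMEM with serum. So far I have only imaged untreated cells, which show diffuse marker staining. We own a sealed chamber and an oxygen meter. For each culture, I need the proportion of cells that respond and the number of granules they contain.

Begin by checking your bottles for sodium pyruvate. DMEM/F12 has about 0.5 mM and many DMEMs have 1 mM. It can stop granules from appearing under hypoxia, so exposing cells in growth medium risks missing the response.

1. One hour ahead, rinse all cultures, controls included, and give them pyruvate-free, high-glucose DMEM with glutamine. Serum-grown lines can retain 10% serum, while stem-like cultures should have none.
2. Halve the volume just before flushing for ten minutes to below 1% oxygen, preferably with 5% CO2 in the gas.
3. Allow one hour overall for primary cells, or two for established lines with a second flush midway.
4. Fix on opening, before the granules disperse.
5. Take both measurements from cytoplasmic foci containing TIAR and G3BP2, using triplicates of at least 100 cells.

How widely pyruvate acts this way is uncertain. Pilot each culture under hypoxia and normoxia in growth medium and in the replacement medium with and without 1 mM pyruvate. Adopt the shortest exposure that gives clear granules while normoxic cells remain negative.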